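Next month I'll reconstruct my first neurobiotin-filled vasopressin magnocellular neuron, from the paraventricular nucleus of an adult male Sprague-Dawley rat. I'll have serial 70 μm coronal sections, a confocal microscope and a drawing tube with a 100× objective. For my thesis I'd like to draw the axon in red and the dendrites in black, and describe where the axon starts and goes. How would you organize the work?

Bring more colors. A good fill should reveal some two to four axon-like processes starting at the soma or proximal dendrites, and a single red fiber would leave the others disguised in black.

First photograph vasopressin and vesicular glutamate transporter 2 fluorescence, then develop the series with diaminobenzidine. Align neighboring sections by vessels and tracts, and draw every process in pencil at 100× until its label ends.

Only then choose colors. Use red for main axons curving laterally past the fornix and ventromedially toward the pituitary, allowing for two. Use orange for their collaterals. Use blue for separately originating fibers that extend far without narrowing, branch widely into thin strings of beads, or carry the transporter. Caption those "axon-like" unless you demonstrate separate initial segments. Other short, finely beaded processes get gray, and ordinary dendrites stay black.

For destinations, also search the preoptic area, suprachiasmatic nucleus, amygdala and lateral habenula. Dash any connection across a gap, and base your origin count on unbroken traces. Beside the drawing, give the fill's span and each color's origins and branch points, totaled with and without gray.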